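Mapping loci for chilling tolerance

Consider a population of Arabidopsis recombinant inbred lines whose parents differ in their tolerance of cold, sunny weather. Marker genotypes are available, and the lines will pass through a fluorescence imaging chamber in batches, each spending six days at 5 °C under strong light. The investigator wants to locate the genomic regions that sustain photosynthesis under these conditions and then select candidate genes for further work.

A genetic map reflects whatever stress the plants experienced, including any imposed by the instrument. Dense sampling seems to promise more precise line means, but applying saturating pulses at intervals shorter than an hour can substantially inhibit chilled plants, despite the trivial light dose. If lines differ in this response, an apparent chilling locus could really govern sensitivity to measurement. The phenotyping schedule must therefore be settled first.

1. Adopt a 60-minute interval and test it on the parents. The evidence is preliminary, and neither the threshold nor the mechanism is established. Include equally chilled and illuminated controls measured only before dawn, comparing Fv/Fm each day and ΦPSII on one final occasion. Lengthen the interval if hourly measurement depresses either. Shorten it only if a six-day test of the faster schedule, with the intended pulses, shows no cost.
2. Prepare each batch with stepwise increases in light, one acclimation day and one recorded warm day.
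3. Obtain the dark-adapted minimum (Fo) and maximum (Fm) before every dawn. Maximum efficiency is Fv/Fm = (Fm − Fo)/Fm.
4. Obtain the illuminated steady signal (F′) and maximum (Fm′) hourly. Compute ΦPSII = (Fm′ − F′)/Fm′ and nonphotochemical quenching, NPQ = Fm/Fm′ − 1. Quenching that survives the night is excluded when Fm is renewed daily.
5. To map NPQ components, darken for two minutes after each reading and pulse again for Fm″. This permits most fast relaxation without the stress that longer interruptions may bring. The fast component equals Fm/Fm′ − Fm/Fm″. The slow component, Fm/Fm″ − 1, reflects chloroplast movement and zeaxanthin as well as photoinhibition.
6. Grow both parents as references in every batch, and partition each trait's variance between batch and genotype before mapping. Where batch dominates, comparisons among lines, and the loci derived from them, are doubtful.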